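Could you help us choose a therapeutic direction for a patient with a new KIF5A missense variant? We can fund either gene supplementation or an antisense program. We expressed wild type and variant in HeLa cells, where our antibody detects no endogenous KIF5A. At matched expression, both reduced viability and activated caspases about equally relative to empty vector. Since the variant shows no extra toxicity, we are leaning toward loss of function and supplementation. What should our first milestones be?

Choosing supplementation now could leave a toxic protein untreated, because your assay has not excluded one. HeLa cells express plenty of KIF5B, a paralogous kinesin-1 motor. Normal KIF5A added on top may push total activity to a harmful level, so the two constructs could be killing cells for different reasons. Evidence for this sort of masking is sparse and its mechanism unproven, but you can test it cheaply.

Your first milestone is to repeat the comparison with the paralog depleted.

1. Measure KIF5B and KIF5C in your HeLa cells and, if possible, patient neurons. Target whichever is abundant in HeLa.
2. Set up vector, wild type and variant under both control and paralog siRNA.
3. Plate at about 70% confluence. The next day, transfect 7.5 nM siRNA with RNAiMAX.
4. After 24 hours, add plasmid at 1 µg/mL with Lipofectamine 2000. Leave it overnight, then give 24 hours of recovery. These doses are starting points, and depleted vector cells must remain healthy.
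5. Read viability and caspases, blot sister wells for knockdown and matched KIF5A, and verify with another siRNA.
6. Express each readout as a ratio to vector with the same siRNA. Test the construct-by-siRNA interaction over independent runs to see whether the variant separates from wild type.

If wild type falls to baseline and the variant keeps killing, you have support for a toxic gain of function, since an inert motor should look like vector. If both keep killing, check depletion and titrate expression before interpreting.

Your second milestone is to compare patient-derived neurons with corrected controls and test whether lowering the variant rescues them.

Commit the funds after that. Rescue would favor antisense, whereas supplementation would need its own evidence that the cells have too little KIF5A function.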